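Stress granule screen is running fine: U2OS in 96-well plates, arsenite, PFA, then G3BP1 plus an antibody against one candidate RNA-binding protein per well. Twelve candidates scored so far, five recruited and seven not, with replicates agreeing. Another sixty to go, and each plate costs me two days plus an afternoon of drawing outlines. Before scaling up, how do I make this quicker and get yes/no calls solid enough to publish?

Keep the assay and automate the outlines, which is your easiest saving. In CellProfiler, segment nuclei from DAPI, expand to cell boundaries using diffuse G3BP1, and detect granules in the G3BP1 channel alone, so the candidate can't bias the mask. Check the pipeline against your twelve scored candidates, then freeze the settings. Cellpose helps if cell boundaries prove difficult.

For the remaining sixty, I would do the following:

- Stain several plates together with a multichannel pipette and master mixes. Duplicate stressed and untreated wells for sixty candidates, plus controls, fit on about five plates without using the edges.
- Use automated acquisition if available, at 40x, collecting at least 100 cells per well without saturating granules.
- Put a known recruit such as TIA1, one of your clear negatives and a G3BP1-only well on every plate. The last measures bleed-through, which can mimic recruitment.
- Score background-subtracted candidate intensity in granules divided by that in a surrounding cytoplasmic ring, excluding nuclei and other granules. Take the median per well.
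- Run three independent experiments and treat those, rather than cells, as your replicates.

Fix the calling rule before seeing the new data. A reasonable one is enrichment more than three standard deviations above the negative control wells in all three experiments, with mixed results labelled borderline. Where staining barely exceeds background, report the candidate as undetermined, since a failed antibody looks just like a negative.

For publication, confirm the hits you build conclusions on with a second antibody, loss of signal after knockdown, or a tagged protein expressed at low levels, as overexpression can itself induce granules. Retest important negatives with methanol fixation or a tag, because epitopes can be masked inside granules, and good G3BP1 or TIA1 staining doesn't rule that out. Whether it affects your antibodies is uncertain, so stain the tagged cells with the candidate's own antibody too. If it misses granules that visibly contain the tagged protein, change that call to undetermined. Plot the ratios for all 72 alongside the calls, so readers can see how cleanly the groups separate.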